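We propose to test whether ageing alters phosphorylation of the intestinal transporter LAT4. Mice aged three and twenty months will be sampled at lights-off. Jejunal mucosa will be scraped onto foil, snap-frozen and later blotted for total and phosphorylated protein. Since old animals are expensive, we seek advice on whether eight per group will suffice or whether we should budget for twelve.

Before counting animals, I would look at the collection step, which pools a fragile analyte with material capable of altering it. Such samples go on changing after they are taken, and the original form dwindles. Even plasma at −80°C changes, as apolipoprotein F slips off its carrier particles over months. That is a different mechanism, but it makes me wary of equating frozen with preserved.

Your scraping will probably rupture cells and blend them with mucus and digestive proteases. Intact LAT4 would read low in both groups, with an unpredictable effect on the phosphorylation ratio. You could miss an age effect with twelve mice as easily as with eight.

Scraped mucosa can yield LAT4 too degraded to quantify, so budget first for villus isolation. Despite the extra time, it produces usable blots and retains detectable phosphorylation changes, although drift during isolation hasn't been quantified. Wipe the opened intestine and wash it three times in calcium- and magnesium-free PBS. Rotate it for 30 minutes with 2 mM EDTA, then release villi into fresh PBS, all at 0–4°C with protease and phosphatase inhibitors. Pilot this on young mice, confirm full-length LAT4, and base your initial group size on the variation among those preparations.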